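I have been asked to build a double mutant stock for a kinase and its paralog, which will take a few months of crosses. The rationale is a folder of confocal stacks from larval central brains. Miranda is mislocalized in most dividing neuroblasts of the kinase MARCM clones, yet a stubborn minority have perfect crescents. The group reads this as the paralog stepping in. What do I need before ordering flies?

I need evidence that those normal neuroblasts ever lost the kinase gene. In this tissue, tub-GAL80 can fall silent without recombination, and the daughters inherit that state, so heterozygous lineages glow too. I'll repeat the cross with ubi-RFP distal to the FRT on the GAL80 arm and call genotypes with Miranda hidden. Green cells that keep RFP are false clones. I'll also divide clones per lobe in unshocked siblings by clones per lobe after induction. If that ratio roughly matches our minority, and the good crescents keep RFP, the paralog has nothing to explain.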